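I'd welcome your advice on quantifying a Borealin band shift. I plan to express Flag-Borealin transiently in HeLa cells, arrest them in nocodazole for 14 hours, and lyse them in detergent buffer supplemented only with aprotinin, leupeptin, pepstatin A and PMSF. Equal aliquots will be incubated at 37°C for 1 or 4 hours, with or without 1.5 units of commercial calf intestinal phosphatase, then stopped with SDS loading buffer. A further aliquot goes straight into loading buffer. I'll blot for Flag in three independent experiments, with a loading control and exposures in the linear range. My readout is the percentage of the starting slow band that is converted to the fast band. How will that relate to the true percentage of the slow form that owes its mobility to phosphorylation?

I first ask what separates the treated aliquot from the starting one. It has received calf phosphatase, but it has also spent hours at 37°C with HeLa phosphatases, which none of those inhibitors blocks. I would therefore expect the slow band to fade, perhaps completely, even without added enzyme. That background would not cancel by subtraction, because both sets of enzymes consume the same substrate. If both tubes reached 90% conversion, subtracting would give zero. Your readout uses the starting band, though, so dephosphorylation by either source rightly counts.

Next I wonder whether that starting aliquot represents the cells. Any phosphate lost during lysis is missing from the denominator. If the slow form were 80% phosphorylation-dependent and half of that portion disappeared first, I would measure 40/60, or 67%. With quick, cold handling I expect a much smaller loss, and if the whole shift is due to phosphate, the percentage is unaffected. Cells lysed directly in hot SDS would check this.

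Could proteases in the phosphatase or lysate mimic conversion? They would have to escape four inhibitors and trim much of the slow form to precisely the fast band's position while sparing the Flag tag. I find that unlikely. Proteolysis would more probably produce smaller fragments or reduce total Flag signal, so I would confirm that the fast band gains what the slow band loses.

I therefore expect conversion, measured against the aliquot put straight into loading buffer, to approximate the true percentage once the reaction is complete. Agreement between 1 and 4 hours would support that, while continuing conversion or resistant sites would make it a lower bound. I would not subtract or normalise to the incubated no-enzyme sample. Since that sample will probably convert too, I would add a tube containing phosphatase inhibitors, where survival of the slow band would confirm the cause.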